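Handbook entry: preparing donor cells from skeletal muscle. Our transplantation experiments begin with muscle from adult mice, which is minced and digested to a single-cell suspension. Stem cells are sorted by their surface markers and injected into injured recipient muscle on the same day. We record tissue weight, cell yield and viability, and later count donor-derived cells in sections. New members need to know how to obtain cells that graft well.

1. Add 10 µM SB202190 and 2.5 µM SP600125 to buffers on the day, from DMSO stocks. This is full strength; use one-tenth for harvest and washes. The drugs inhibit p38 and JNK, which digestion activates, impairing survival and engraftment even without culture.
2. Harvest into HBSS with 0.2% BSA, antibiotics and inhibitors, because protection must precede the stress.
3. Mince in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂ with full-strength inhibitors. Both drugs together protect better than either alone.
4. Digest for 20 minutes at 37 °C, shaking gently every 10. Move the upper phase into ice-cold, full-strength buffer to spare the cells already released.
5. Give the fragments fresh solution for just 20 more minutes. Chilling after a customary 90-minute digestion comes too late.
6. Pool, filter at 40 µm and spin at 300 × g for 10 minutes to recover the cells.
7. Maintain full strength through red-cell lysis, staining, sorting and collection, because inhibition is reversible. Collect live, lineage-negative, SCA1-negative cells bearing CD34 and α7-integrin.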